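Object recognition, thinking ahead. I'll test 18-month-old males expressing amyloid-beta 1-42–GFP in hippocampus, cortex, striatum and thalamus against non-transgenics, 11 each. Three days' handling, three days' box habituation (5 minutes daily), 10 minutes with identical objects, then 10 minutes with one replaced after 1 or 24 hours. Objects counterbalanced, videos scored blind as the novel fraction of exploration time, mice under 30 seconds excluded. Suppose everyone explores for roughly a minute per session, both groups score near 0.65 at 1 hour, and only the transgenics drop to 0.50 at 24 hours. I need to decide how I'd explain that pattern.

Let's follow the object information from first encounter to final score. It has to be sampled, encoded, retained and retrieved, then expressed as a preference.

We could lose it at sampling if aged transgenics move less or investigate less, which is plausible with striatal expression. But both groups explore for about a minute, so they get comparable exposure, and the 30-second cutoff removes essentially nobody. We could also lose it at expression, through poor vision or indifference to novelty. To produce 0.50, that would have to erase the preference entirely, yet the same genotype reaches 0.65 at one hour. A motor or motivational problem would need to appear only after the long delay while leaving total exploration unchanged, which is unlikely.

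Next, the information could be stored weakly from the start. Equal one-hour scores show that encoding supports short-term recognition, but a somewhat weaker trace might suffice then and fade by the next day. That remains possible, and limits which stage of memory we can blame.

Finally, behaviour becomes a fraction. A score of 0.65 means about 39 seconds against 21, while 0.50 means 30 against 30. The denominators match, and counterbalancing and blind scoring deal with object preference and observer bias. The controls' continued preference shows that the task works at 24 hours even at this age.

So we would explain the pattern as a delay-dependent impairment of object recognition memory in the transgenics, with recognition preserved at one hour and undetectable at 24 hours. We would support that with the genotype-by-delay interaction and show exploration times alongside it. Impaired consolidation or faster forgetting is the natural explanation, although this task cannot separate those from weaker encoding or retrieval. We would attribute the deficit to the amyloid-beta–GFP line, without assigning it to one of the four expressing regions.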